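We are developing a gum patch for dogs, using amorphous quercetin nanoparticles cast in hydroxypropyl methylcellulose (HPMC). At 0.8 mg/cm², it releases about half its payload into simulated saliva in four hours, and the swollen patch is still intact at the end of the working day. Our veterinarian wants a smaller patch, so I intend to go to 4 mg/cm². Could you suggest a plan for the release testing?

A release curve like yours arises from two steps: particles dissolve inside the gel, and dissolved drug diffuses out. At high loading, dissolution can outrun escape, probably causing precipitation within the patch. Your stronger patch could therefore release fewer micrograms than the present one. The evidence is narrow, so check this for quercetin.

1. Cast 0.8, 2 and 4 mg/cm² films together, and assay their payloads.
2. Time complete disintegration and measure release, using enough medium to dissolve the whole dose. Dilute the first samples minimally.
3. Plot both percentage and mass released per square centimeter. Look for an early plateau or a mass that falls as loading rises.
4. If you see either, assay the spent patch and look for crystals by X-ray diffraction.
5. If release has collapsed, change to a matrix that disintegrates sooner, such as hydroxypropyl starch. Then recheck content uniformity and storage crystallinity.

The matrix change matters most. A different plasticizer is unlikely to rescue the patch, and additives that help at low loading may do nothing at your target.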